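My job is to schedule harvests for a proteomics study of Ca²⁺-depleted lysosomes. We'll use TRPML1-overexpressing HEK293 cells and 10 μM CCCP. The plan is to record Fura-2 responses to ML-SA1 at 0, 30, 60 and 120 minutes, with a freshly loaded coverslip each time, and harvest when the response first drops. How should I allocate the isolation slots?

Bleaching won't create a false decline, as no coverslip is imaged twice.

The schedule does assume that my indicator keeps a fixed relation to content while the treatment runs. That fails when the treatment opens up the channel I'm measuring through. The tank can be getting lower while each test draws a stronger stream.

Oxidants from CCCP make TRPML1 open more readily, so ML-SA1 will make these lysosomes look fuller than they are. I would harvest late, or never, and might label depleted samples as replete.

At one hour I should expect the ML-SA1 peak to be up and the response to GPN, which doesn't need TRPML1, to be down. Having extra channels doesn't abolish this split, which probably reflects sensitization outweighing a steady leak. I can't assume the other time points, so I'll pilot them before booking. At each, sister coverslips get GPN or subsaturating ML-SA1 in Ca²⁺-free solution with 1 mM EGTA, and I'll normalize baseline-subtracted peaks to time-matched vehicle. I'll assign slots by the fall in GPN, as a rough guide to depletion, and record any simultaneous agonist rise as evidence suggesting tonic channel activity.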